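To learn whether a drug's effect requires two BRAF kinase molecules to pair, pharmacologists mutate the surface where they meet. Unfortunately, that mutation also loosens the binding of certain drugs, so a lost response overstates the need for pairing. I mention it because a change aimed at one property often takes another along. Now to your plan.

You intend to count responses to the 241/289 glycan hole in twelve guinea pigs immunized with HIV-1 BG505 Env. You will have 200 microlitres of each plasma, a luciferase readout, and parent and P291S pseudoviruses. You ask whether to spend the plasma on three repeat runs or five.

Your count also hangs on a lone mutation, and neighboring structures are easily damaged together. P291S corresponds to the interface mutation, hole recognition to pairing, and C3/V4 recognition to drug binding. Because P291S blocks C3/V4 antibodies too, five runs could simply give you a more precise overcount.

Please budget for breadth before repeats. Test the 241, 289 and 465 knock-ins separately, plus the glycan 339 and 357–360 mutants, adding 392 if volume allows. Flag titres below half the parent's. Loss at 241 with C3/V4 mutants largely tolerated supports the hole, pending a footprint to exclude fusion-peptide antibodies. C3-region loss with 339/392 dependence and no 241 effect supports C3/V4. Leave animals affected only by P291S unresolved, and use the remaining plasma to repeat that panel.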